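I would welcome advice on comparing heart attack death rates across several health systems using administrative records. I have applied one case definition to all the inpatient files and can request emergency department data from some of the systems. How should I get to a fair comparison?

Make sure patients who die shortly after arrival are counted alike everywhere. Check the billing rules, because systems that bill them as outpatients lose those deaths from inpatient files and look better, however uniform your definition.

If every such system can supply emergency records, add its deaths without admission, with infarction listed first, to both its numerator and denominator. Otherwise, remove all stays with identical admission and discharge dates, deaths and survivors alike, from every system. Standardize by age and sex, and present the original and aligned comparisons together.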